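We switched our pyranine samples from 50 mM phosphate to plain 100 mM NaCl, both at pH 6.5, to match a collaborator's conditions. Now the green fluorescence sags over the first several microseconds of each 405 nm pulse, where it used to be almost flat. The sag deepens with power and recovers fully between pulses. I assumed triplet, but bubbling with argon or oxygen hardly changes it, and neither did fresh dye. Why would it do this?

You are most likely seeing slow reprotonation. Pyranine is a photoacid: excited at 405 nm, it ejects a proton, emits green and lands in the deprotonated ground state, which absorbs weakly at 405 nm. Phosphate returns the proton in well under a microsecond, but unbuffered at pH 6.5 this takes tens of microseconds, so the base accumulates during each pulse, regardless of oxygen.

1. Check the sample's pH, since unbuffered saline drifts, especially after bubbling.
2. Add 0.1, 1 and 10 mM phosphate at constant pH. The sag should progressively shrink.
3. If available, probe weakly at 450 to 470 nm just after the pulse. Fluorescence should be transiently enhanced.

To remove the sag, agree on about 10 mM phosphate or MES with your collaborator. If plain saline is essential, lower the power or shorten the pulses.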